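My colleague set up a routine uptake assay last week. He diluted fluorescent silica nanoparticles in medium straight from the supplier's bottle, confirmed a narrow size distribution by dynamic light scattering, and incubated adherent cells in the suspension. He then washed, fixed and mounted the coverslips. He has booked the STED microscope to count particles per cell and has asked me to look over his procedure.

The weak step is exposure without serum. Silica can pass a scattering test and still form micrometre-sized agglomerates on membranes, where washing leaves them behind. They saturate STED detectors and defeat watershed splitting, while gentler excitation sacrifices the single particles.

He should look at one coverslip now and expect to repeat the exposure, using stock freshly diluted into medium with 10% fetal bovine serum. Images of those cells should decide whether counting begins. He needs distinct spots, and should reduce the dose if clumps persist. His result will describe uptake with serum.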